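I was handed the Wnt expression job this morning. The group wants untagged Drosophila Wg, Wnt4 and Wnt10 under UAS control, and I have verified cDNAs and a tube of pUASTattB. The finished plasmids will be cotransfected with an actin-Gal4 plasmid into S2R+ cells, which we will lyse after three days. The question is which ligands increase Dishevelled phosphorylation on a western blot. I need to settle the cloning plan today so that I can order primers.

These inserts in this vector make me pause. When such plasmids are injected into embryos to establish stocks, the animals can die as larvae or pupae without any Gal4, probably because the minimal hsp70 promoter makes a little ligand on its own. Experience with Wg varies between labs, so for that job I would choose an insulated backbone and check survival against a harmless construct.

Does that apply here? The loss depends on an animal having to develop and breed while carrying the DNA. My plasmids are going into cultured cells for three days, with Gal4 supplied deliberately from the beginning. There are no larvae to lose and no founders to recover, so I have no reason to change vectors.

I will clone all three cDNAs into ordinary pUASTattB, keeping their stop codons, and sequence the inserts. Each well will get equal amounts of UAS plasmid and the same dose of driver, with empty vector as the negative control. Then I will blot the lysates as planned. The primers can be ordered now.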